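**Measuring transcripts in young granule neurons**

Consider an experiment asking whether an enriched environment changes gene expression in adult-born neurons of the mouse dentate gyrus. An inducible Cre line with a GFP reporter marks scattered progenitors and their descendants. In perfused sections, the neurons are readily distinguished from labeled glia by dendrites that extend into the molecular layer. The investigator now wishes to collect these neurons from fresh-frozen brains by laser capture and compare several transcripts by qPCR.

Success depends chiefly on the reporter. Cytosolic GFP disappears within seconds to minutes when an unfixed section thaws and air-dries, apparently by leaking through damaged membranes. Farnesylated GFP also fails, although both look excellent after fixation. Nuclear labels can persist but show no dendrites. Fluorescent proteins fused to multipass transmembrane proteins, however, continue to outline the cell after drying and dehydration.

1. Obtain a Cre-dependent eNpHR3.0-YFP or ChR2-YFP vector or mouse line. Confirm that the fusion is direct, because a 2A or IRES between the partners leaves YFP soluble.
2. Adjust labeling to roughly one cell in ten, so that neighboring arbors do not merge.
3. Run the entire procedure on unfixed pilot tissue, using the intended slides and microscope.
4. Cut sections at 10–12 µm and air-dry for five minutes. Just before capture, immerse them for 30 seconds each in 75%, 95% and 100% ethanol, then for one minute in xylene.
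5. Recognize neurons by their dendrites at about 40× and capture the somata before they bleach. Lyse each batch within about an hour.
6. Combine lysates from 100–300 somata on one extraction column. Expect roughly 2–3 pg of RNA per soma, and amplify with a low-input kit before qPCR.
7. Compare reporter mRNA with that of separately captured unlabeled neighbors. Enrichment can reach about tenfold, with some contamination from overlapping cells. Confirm identity with cell-type markers, and assess RNA integrity on a pool of several thousand cells.

Support for fusion retention is qualitative and confined to mouse dentate gyrus on glass and to cultured cells. The anchors are also working pumps or channels, which might influence the transcripts under study.

When an experiment requires only somata, test the existing reporter before switching. Soluble tdTomato and, less cleanly, EGFP can remain if tissue is embedded fresh and sections are barely warmed onto precooled slides, kept frozen, and passed rapidly through 70%, 95% and 100% ethanol and xylene.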